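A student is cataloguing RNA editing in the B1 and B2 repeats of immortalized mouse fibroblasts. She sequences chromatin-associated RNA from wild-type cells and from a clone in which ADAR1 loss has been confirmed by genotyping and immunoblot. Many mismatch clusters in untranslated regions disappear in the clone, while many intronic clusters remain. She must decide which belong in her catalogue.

**1. Should she delete the clusters that remain?**

No. Nuclear ADAR2 also edits repeats, particularly in introns, which are abundant in her preparation. Deleting them could remove real editing and skew the catalogue toward untranslated regions.

**2. What comparison decides whether a cluster belongs?**

She needs fibroblasts lacking both enzymes. For each adequately covered wild-type cluster, she computes E = G/(A+G) in all three genotypes. Inclusion requires 1 − E(double)/E(wild type) ≥ 0.85. Little or no change marks an artifact, and partial loss is ambiguous. Her original clone supplies only the ADAR1-dependent share, [E(wild type) − E(single)]/[E(wild type) − E(double)], calculated separately for introns and untranslated regions.

**3. Can she assume that ADAR2 explains her persistent clusters?**

No. The evidence is mixed, and cells with little ADAR2 may retain little editing. She should discover clusters afresh in each mutant and compare editing-type transitions with C-to-T and G-to-A controls. An excess that is present in the single knockout and absent from the double supports that explanation.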